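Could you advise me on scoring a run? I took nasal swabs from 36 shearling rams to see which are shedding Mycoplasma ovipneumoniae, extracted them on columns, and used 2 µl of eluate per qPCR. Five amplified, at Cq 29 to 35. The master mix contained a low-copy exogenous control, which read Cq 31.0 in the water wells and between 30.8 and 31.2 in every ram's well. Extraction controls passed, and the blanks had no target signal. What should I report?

Most people would score the undiluted wells as they stand, and here that is right. Sheep nasal extracts can carry enough inhibition through a column to hide most positives, in which case a 1:10 dilution recovers many of them. Such inhibition would delay or abolish a spiked control, however, and yours amplified on time in every sample, including the negatives. Diluting would only cost about 3.3 cycles and put your weakest positives at risk. Report detectable shedding in five of 36 rams, noting that a negative nasal swab does not exclude carriage.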